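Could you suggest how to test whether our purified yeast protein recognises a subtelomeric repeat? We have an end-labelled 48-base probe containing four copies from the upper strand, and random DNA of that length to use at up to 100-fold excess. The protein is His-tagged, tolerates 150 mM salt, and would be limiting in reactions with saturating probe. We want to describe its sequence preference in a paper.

Before combining those reagents, notice that two of them would depend on the same small pool of a third. Performance in company can then fall far below performance alone. Metabolic engineers meet this when several enzymes anchored on fat droplets give less product than the best single one, probably for lack of room.

Your two DNAs would be contending for protein. The probe's remaining signal would be about 1/(1 + x/r), where x is the competitor's excess and r is how many times more weakly it binds. At x = 100 and r = 10, you keep 9%, and might publish "nonspecific" about a selective protein.

Losing the shift wouldn't exclude even a strong preference. There is also a separate trap, since the lower strand could be the real target. Measure affinities directly by surface plasmon resonance for upper strand, lower strand, duplex and composition-matched scrambles, all 48 bases long. Load about 60 response units of each, and inject a blank and twofold protein steps from 50 to 800 nM. Extend the range as needed, then report ratios of apparent dissociation constants.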